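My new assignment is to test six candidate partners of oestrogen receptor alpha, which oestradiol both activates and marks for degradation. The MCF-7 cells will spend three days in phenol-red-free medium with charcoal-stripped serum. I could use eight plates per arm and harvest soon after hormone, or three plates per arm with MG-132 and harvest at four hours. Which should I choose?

Most people would ask about background oestrogens, but the medium already deals with those. The larger issue is that one option keeps every cell under a drug purely for my convenience in measuring. Something introduced to reveal behaviour can end up changing it. Sensitive calcium indicators, strongly expressed in certain mouse hippocampal neurons, heighten the very excitability they're meant to report.

MG-132 could be my indicator, delivering plenty of receptor with an altered set of companions. I don't know that it does so here. But there is a little evidence that with HMG CoA reductase it preserves bait and increases one partner, Insig-1, while diminishing another, UBIAD1. If my receptor behaves similarly, the better-looking blot could make me cross off a real interactor.

I'll take the eight plates and the early harvest, leaving inhibitor out of both vehicle and hormone arms. A drug-free time course, probed for receptor and partners, will fix the timing, and I'll accept some receptor loss. I'll normalise each candidate to precipitated receptor. Should any be tested under MG-132 and fail, it stays on my list until compared directly with and without the drug.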